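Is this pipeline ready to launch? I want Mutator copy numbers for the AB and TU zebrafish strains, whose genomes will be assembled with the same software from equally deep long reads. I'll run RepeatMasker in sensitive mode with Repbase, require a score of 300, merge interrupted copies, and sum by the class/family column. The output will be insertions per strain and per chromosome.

Best answer: Unequal assembly methods often spoil strain comparisons, but you have matched those. The weak point is the column you sum by, which is copied from the library. With any lookup of this kind, an incorrectly classified reference adds its entire set of matches to the wrong total. Samples processed with the same reference will even agree about it.

In zebrafish, the entries filed under Mutator have lacked support from Mutator transposases. Both strains could return thousands of copies, and their agreement would look like confirmation. Your cutoff tests resemblance to the entry, and merging reduces double counting, but neither tests the name.

Before launching, add a step that checks each contributing family against the Mutator catalytic domain. Pull the consensuses from your release and translate them in six frames. Compare them with a trusted panel covering diverse Mutator clades plus hAT and P, with the entries under test excluded. Use profile alignment to see whether the DDE triad and its flanking blocks fall into place.

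Sum only the families that pass, along with nonautonomous ones linked to them by termini and target site duplications. Where nothing passes, put "none confirmed" for that strain and footnote the raw number. If you can't do the alignments, label both counts as unverified.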